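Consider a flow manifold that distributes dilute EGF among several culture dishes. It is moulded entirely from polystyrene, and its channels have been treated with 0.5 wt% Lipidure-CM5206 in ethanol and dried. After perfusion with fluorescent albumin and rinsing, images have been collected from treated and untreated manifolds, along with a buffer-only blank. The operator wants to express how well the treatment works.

Wall fluorescence arises when labelled protein sticks during perfusion and stays through the rinse. The camera records that signal on top of its own offset and the plastic's autofluorescence, which the blank accounts for.

The coating solvent deserves attention when the walls are PDMS. On that rubber, Lipidure deposited from ethanol may give almost no protection, and 1:9 ethanol/chloroform is used instead, probably working by swelling the surface to anchor the chains. This manifold, however, is polystyrene, for which ethanol is the usual vehicle. Chloroform would attack it. Keep the existing preparation and analyse the images normally.

Confirm that all images share the same acquisition settings and that none is saturated. Measure mean intensity over matching wall regions, then calculate the remaining adsorption as (treated − blank)/(untreated − blank). A value near zero indicates good blocking, while a value near one indicates little benefit. Report the mean and spread across separate manifolds. The figure describes albumin, so assay the outflow if the exact EGF dose is needed.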